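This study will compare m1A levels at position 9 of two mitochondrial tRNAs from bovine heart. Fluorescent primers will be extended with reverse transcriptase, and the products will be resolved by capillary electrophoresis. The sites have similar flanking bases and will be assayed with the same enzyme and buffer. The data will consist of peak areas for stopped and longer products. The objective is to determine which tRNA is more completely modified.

Arrest will be calculated as the stop peak area divided by the summed areas of that peak and all longer products. Its attribution to m1A and its background will be checked using RNA with verified demethylation. Assuming equal product recovery, occupancy will be reported as between corrected arrest and 100%.

Arrest will not be used to rank the tRNAs. Electrophoresis counts every bypass as unmodified, and bypass can differ substantially between sites with similar flanks. Short oligonucleotide standards will not establish equal detection, because their response may not transfer to native RNA.

The primary comparison will use nucleoside LC-MS with an isotope-labelled internal standard. Each tRNA will be purified from the preparation used for extension, and a fragment will be isolated if another m1A is present. Occupancy will equal m1A/A times the adenosines per molecule digested. Differences within the roughly 10% measurement error will remain unresolved.

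Because evidence for unequal detection is sparse and comes from rRNA, arrest divided by occupancy will be determined for each site and applied only under this protocol.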